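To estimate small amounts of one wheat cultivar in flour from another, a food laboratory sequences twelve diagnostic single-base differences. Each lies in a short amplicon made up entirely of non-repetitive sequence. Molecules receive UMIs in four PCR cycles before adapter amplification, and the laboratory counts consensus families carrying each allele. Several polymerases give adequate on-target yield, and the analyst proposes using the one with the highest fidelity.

The choice follows from how a false family arises. An error made late in amplification usually reaches a minority of a family's reads and is outvoted. An error made while attaching the barcode can reach them all. For rare errors, the false-family fraction is therefore roughly

f ≈ k × (u + s),

where k is the effective number of early copying events, u is the probability per copy of a misleading substitution, and s is that of a misleading slip.

At short tandem repeats, s is usually the larger term, and neither fidelity nor a DNA-binding domain reliably predicts it. Similar barcoding enzymes can differ about twofold in stutter, a ratio that survives consensus. For such targets, candidates must be compared on known DNA.

These wheat amplicons are non-repetitive, and their alleles differ by a single base. Thus s is negligible and f ≈ k × u. Because fidelity predicts u, the analyst's proposal is right. Use the highest-fidelity candidate, require three reads per family, and set the detection limit from pure-cultivar controls as usual.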